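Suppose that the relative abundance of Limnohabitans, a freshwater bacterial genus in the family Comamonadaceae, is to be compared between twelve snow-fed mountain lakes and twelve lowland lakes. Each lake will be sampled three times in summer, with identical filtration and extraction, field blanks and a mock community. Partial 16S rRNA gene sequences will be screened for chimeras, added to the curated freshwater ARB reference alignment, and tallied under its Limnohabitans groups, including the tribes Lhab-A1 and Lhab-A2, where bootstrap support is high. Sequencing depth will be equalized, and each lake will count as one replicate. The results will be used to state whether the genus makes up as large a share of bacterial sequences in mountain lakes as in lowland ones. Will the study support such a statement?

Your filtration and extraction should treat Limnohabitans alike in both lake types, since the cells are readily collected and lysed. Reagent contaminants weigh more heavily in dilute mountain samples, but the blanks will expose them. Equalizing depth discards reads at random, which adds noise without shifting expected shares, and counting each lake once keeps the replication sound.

Naming the sequences is the step those controls protect least. You are using short reads to separate close relatives, while taking the reference groups on trust. If one group straddled two genera, reads from either could join it with excellent support, and your mock community would notice only if it contained the misplaced lineage. Do these tribes really stop at the genus boundary?

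No amount of thinking about the protocol would settle that. Limited experimental evidence suggests that Lhab-A2 does not, because it also takes in cold-habitat relatives of Polaromonas. Their frequency in lakes like yours is poorly established, but they could make the genus look better represented in the mountains than it is.

As designed, then, you can compare database labels only. Build a new joint alignment of reads and references, adding all the neighbouring genera, and tally just the branches that remain within Limnohabitans at different sequence lengths. Where reads cover the R-BT065 probe site, inspect it too, since within Lhab-A2 only the Limnohabitans part carries it. I am fairly sure this reassignment should precede your claim.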